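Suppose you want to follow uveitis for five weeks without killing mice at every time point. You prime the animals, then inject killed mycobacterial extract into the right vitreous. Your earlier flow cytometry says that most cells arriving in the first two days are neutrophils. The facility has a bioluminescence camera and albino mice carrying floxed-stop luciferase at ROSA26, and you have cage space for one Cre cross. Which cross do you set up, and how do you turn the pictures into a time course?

Many of you will say S100A8-Cre, because it is more specific for neutrophils. I want you to choose LysM-Cre. The camera has to pick out an eye from the glowing tissue around it, and a living S100A8 reporter mouse can show no dependable difference between eyes even when one is full of neutrophils. Light from skin may hide the eye, although that explanation is unproven. What earns a driver its place is contrast in the intact animal.

Begin with baseline images, and drop any mouse whose eye signal is more than two standard deviations from its genotype's mean. At each session, inject luciferin from a single aliquoted batch ten minutes before imaging. Dilate the pupils with phenylephrine and cover the ears and snout. Average three or four exposures, trying three minutes each and adjusting for brightness. Repeats will differ by up to about a fifth.

Now measure flux over both eyes and the fur on top of the head, and write this down: D = (inflamed eye − fellow eye) / fur. All three numbers come from the same session. Why not just divide by day zero? Because the whole head can brighten severalfold between sessions, and you would call all of that inflammation.

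The evidence for this choice of driver is thin, so pilot it before breeding a full cohort. You want D to rise above baseline and sham injection and to follow flow cytometry, with a peak around day two that fades over the following weeks. Confirm disease by optical coherence tomography. If a diseased eye shows no contrast, remove the globes, trim them clean and image again. A difference that appears only then points to masking.

Finally, LysM labels myeloid cells broadly, so get the neutrophil share from flow cytometry. D is a relative measure, gives no cell count, and includes inflammation around the eye.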